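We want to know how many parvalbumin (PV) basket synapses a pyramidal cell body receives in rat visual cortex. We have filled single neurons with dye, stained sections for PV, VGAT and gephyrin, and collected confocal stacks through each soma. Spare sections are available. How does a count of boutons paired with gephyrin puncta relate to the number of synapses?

Suppose a soma has N synapses, and a fraction p show gephyrin. Pairing counts pN and favours large boutons. In mouse neocortex, p is roughly 0.65–0.8, but it varies between cells, so no fixed factor recovers N. Counting all touching boutons gives N plus bystanders.

Measuring N therefore needs independent evidence. Stain for GABA-A receptor α1, count PV/VGAT boutons with receptor between them and the soma, and score gephyrin afterwards to obtain p. Findings differ between laboratories, so check some gephyrin-negative rat contacts by serial electron microscopy.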